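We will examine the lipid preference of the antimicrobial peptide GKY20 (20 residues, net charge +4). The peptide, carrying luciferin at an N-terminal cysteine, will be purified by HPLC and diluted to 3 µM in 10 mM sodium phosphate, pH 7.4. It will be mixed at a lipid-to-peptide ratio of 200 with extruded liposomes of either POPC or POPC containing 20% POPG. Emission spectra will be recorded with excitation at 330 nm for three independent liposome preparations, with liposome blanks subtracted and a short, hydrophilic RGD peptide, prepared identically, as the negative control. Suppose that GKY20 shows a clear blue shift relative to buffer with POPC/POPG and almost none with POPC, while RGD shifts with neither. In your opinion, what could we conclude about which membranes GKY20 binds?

I'll follow the label from the purified peptide to the spectrum. HPLC should remove free dye, so the emission belongs to the conjugate. Once diluted, that conjugate can stay in solution, stick to the cuvette or associate with liposomes. Wall losses would mainly reduce intensity, without creating a shift specific to POPG. With 600 µM lipid, there is also ample membrane for 3 µM peptide.

Could the label itself carry the peptide into the bilayer? Luciferin adds some hydrophobicity, but the identically labelled RGD shifts with neither membrane, so the label alone is insufficient. It might adjust the affinity of GKY20, but it is unlikely to invent a preference for negative lipid in a peptide of charge +4.

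Next I consider the emitted light. Luciferin's colour depends on its surroundings, particularly on whether it can pass a proton to water after excitation. Scattering from vesicles could distort the blue side of the spectrum, but the blanks and the unchanged RGD spectra argue against that. The lower pH near an anionic surface could contribute, but the peptide would have to be at that surface to experience it, so this would still indicate association.

What could the measurement leave out? Peptide resting on POPC with its N-terminus still in water might barely shift. To erase the preference, though, it would have to bind POPC about as strongly as POPC/POPG while remaining spectrally silent. That seems unlikely in this dilute buffer, where attraction to 20% POPG should be strong, although some superficial POPC binding remains possible.

I would conclude that labelled GKY20 binds POPC/POPG and prefers it to pure POPC under these conditions, with its N-terminus entering a less aqueous environment. For POPC, I would report little detectable interaction by this probe, without claiming zero binding. The result supports selectivity for anionic membranes, though the preference may be smaller at physiological salt.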